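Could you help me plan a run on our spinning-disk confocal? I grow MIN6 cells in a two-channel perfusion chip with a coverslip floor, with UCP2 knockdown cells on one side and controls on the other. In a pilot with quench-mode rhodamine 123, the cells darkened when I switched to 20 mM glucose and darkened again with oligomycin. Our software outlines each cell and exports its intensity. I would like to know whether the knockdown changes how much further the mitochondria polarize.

Replace those cell outlines with regions inside the nuclei. An outline collects mostly mitochondrial light, and oligomycin can reduce that light without any gain in potential. Confocal optics do not cure this. The nucleus shares its dye with the cytosol, so it reports the pool that empties when mitochondria polarize.

1. Give both channels 10 µg/mL rhodamine 123 for 30 minutes at 37°C, then flush them.
2. Focus through the nuclei with a 60×, NA 1.4 lens, sampling near 0.2 µm per pixel. Acquire a baseline, then perfuse glucose, oligomycin and 1 µM FCCP in turn.
3. Apply a spatial high-pass filter to a copy of the movie, keeping mitochondria and losing the diffuse glow.
4. Collapse that copy into a maximum projection over time. Place nuclear regions only where no mitochondrion ever appears.
5. Transfer the regions to the unfiltered movie, subtract background and divide by baseline. FCCP should send this signal upward.
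6. Overlay the nuclear, filtered mitochondrial and whole-cell curves. A nuclear decline supports hyperpolarization. A decline confined to the other two does not.

Your knockdown could alter mitochondrial content or resting potential, either of which affects these semiquantitative curves. To compare the groups, equilibrate sister cultures for 2–3 hours in 7.5 nM TMRM, a bis-oxonol plasma membrane indicator, 1 µM tetraphenylborate and 1 µM zosuquidar, and keep all four in every solution. Repeat the additions, then follow TMRM loss for 20 minutes in valinomycin, antimycin and oligomycin. Raise potassium stepwise to 80 mM, and finish with paraformaldehyde and gramicidin in high potassium. A kinetic redistribution model, supplied with measured mitochondrial volume fraction and dye binding, then gives millivolts.

Evidence for the dimming is limited to a little work in insulinoma lines, so inspect the overlay separately for each side of your chip.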